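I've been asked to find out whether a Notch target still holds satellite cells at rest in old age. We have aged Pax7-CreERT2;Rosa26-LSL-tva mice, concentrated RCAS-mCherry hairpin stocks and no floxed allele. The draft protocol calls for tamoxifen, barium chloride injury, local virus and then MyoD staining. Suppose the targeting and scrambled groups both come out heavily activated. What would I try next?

One step is there purely to suit the tool, and it moves the same variable I'm measuring. A step like that can swamp a real difference, and it is only indispensable if the tool's preference is absolute. Here the injury supplies dividing cells for RCAS, but wakes the controls as well. I could end up declaring the gene unimportant in old muscle without ever having tested resting cells.

So I'd drop the injury. Repeated tail-vein doses can transduce a scorable number of satellite cells without it. That hasn't held in every lab, and I can't assume it holds in aged mice. I'll first check the labeled fraction of Pax7+ cells, using injected TVA-negative animals for background.

I'll start three days after tamoxifen, inject on three consecutive days, and fix the muscle three weeks after the last dose. The adult benchmark for labeled controls is over 95% Pax7+ and under 5% MyoD+. If my old controls come close, I can read increased MyoD and more labeled fibers per labeled single cell as loss of quiescence.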